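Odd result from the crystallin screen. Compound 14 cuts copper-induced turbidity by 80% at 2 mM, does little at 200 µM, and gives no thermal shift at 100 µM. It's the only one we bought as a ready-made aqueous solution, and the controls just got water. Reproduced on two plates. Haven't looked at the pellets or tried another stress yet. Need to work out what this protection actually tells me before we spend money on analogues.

So far, this only tells me that something in that bottle suppresses copper-induced turbidity. My best bet is copper sequestration, by either compound 14 or a buffer or stabilizer that my water controls didn't match. The thermal shift says little, since 100 µM is below the protective dose.

I'll get the formulation and stock concentration, check the final well pH, and compare the solution with matched vehicle and pH-adjusted solid compound, using EDTA as a positive control. If vehicle protects, it's the formulation. If the effective dose tracks copper concentration, chelation is likely.

I'll also run supernatants and pellets on SDS-PAGE to confirm that crystallin stays soluble, then try copper-free heat stress and thermal shift at 2 mM. Analogues can wait until clean compound shows protection beyond mopping up copper.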